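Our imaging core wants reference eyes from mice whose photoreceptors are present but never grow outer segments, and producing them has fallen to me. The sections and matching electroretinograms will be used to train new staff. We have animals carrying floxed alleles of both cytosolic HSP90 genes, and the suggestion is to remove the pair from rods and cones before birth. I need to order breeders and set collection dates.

The usual move is to borrow whichever Crx-Cre is nearby, but if that is the 12-kb promoter transgene, HSP90 will also disappear from pigment epithelium and bits of brain. I should then expect whorls in my reference sections, plus undersized animals with malocclusion that die young. Trainees would learn to read all that as photoreceptor disease.

The line I need is BAC-Crx-Cre, the 219-kb one. Outer segments should still fail, but within tidy layers and in pups that grow properly. Both lines should wreck the light response, so I can't choose by traces. Nor can I vet them on single knockouts, because the remaining paralog can cover for misplaced deletion.

I'll have the supplier verify the construct, then look for red photoreceptors against dark epithelium in a tdTomato cross, noting bipolar labeling. The epithelium's part in whorling is only a likely explanation, so I'll inspect layering in my first litters regardless. I'll also immunostain for HSP90 loss. The main harvest goes on postnatal day 9, with recordings near day 15. By day 17, only a few nuclear rows may be left.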